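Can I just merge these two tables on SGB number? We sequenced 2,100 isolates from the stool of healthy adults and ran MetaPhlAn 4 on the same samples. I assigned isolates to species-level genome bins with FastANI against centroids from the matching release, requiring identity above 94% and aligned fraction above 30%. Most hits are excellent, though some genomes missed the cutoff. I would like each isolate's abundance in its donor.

First find out what MetaPhlAn calls your isolates. It detects marker genes, and it can report a whole bin under another SGB despite excellent FastANI hits and matching releases. Most labels will probably agree, but affected isolates would all receive false zeros or another bin's abundance.

Pick random genomes from every assigned bin, including the most convincing ones, and add all that missed the cutoff. Three to five per bin is a reasonable start, although that number is untested. Simulate reads from each genome separately with ART, at tenfold coverage and your stool read length. Run them through MetaPhlAn with your original version, database and settings, and tabulate each dominant SGB against its FastANI label.

Keep the labels that agree. If all tested members return the same alternative, relabel the entire bin. If they split, profile every member and decide individually. Genomes that missed the cutoff take their MetaPhlAn label, and those with neither label are dropped.

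Save both labels and your choice, then merge on the identifier exactly as printed, including any group suffix.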